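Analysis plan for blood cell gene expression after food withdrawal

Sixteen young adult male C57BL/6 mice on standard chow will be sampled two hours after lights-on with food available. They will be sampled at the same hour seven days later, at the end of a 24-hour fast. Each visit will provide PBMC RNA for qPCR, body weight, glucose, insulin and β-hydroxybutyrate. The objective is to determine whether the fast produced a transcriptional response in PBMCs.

The primary outcome will be repression of the SREBP-1 pathway, defined as group-level decreases in Srebf1, Insig1 and Scd1. This is the expected consequence of reduced insulin.

The PPARα targets used in humans will not determine success or exclusion. In mouse PBMCs at 24 hours, Cpt1a and Slc25a20 are not expected to rise clearly and Plin2 is expected to decline, so requiring increases would discard valid samples.

Because the supporting evidence is limited and varies by laboratory, a pilot will check directions, effect sizes and whether fed expression is sufficient to reveal a decrease.

ΔCt will equal target Ct minus mean reference Ct, and each animal's ΔΔCt will equal fasted minus fed ΔCt. Mean ΔΔCt and its confidence interval will be converted using 2^(−ΔΔCt), with values below one indicating repression.

Fasting will be verified separately by reduced glucose and insulin, β-hydroxybutyrate around 1 mM and weight loss of roughly 13%. Should these occur without repression, we will investigate baseline food intake, detection limits and cell composition. Conclusions will apply to bulk PBMCs only.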